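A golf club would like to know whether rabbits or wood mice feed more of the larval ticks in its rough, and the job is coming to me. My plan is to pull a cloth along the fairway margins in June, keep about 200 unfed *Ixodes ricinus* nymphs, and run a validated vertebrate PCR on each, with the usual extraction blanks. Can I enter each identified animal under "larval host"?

I should think about when a host gets attached to the wrong life stage. That happens with adults, which have two meals behind them. In *I. ricinus* raised on feeding membranes in the laboratory, DNA of the larval host turns up in some adults, so the animal detected need not be the latest one. Findings vary from lab to lab, which is why someone surveying adults should check their assay on ticks with known meals.

My tubes will hold unfed nymphs. Each has hatched, fed as a larva and molted once. There is no second feeding stage to confuse with the first, however long DNA lasts inside a tick. A rearing experiment would add nothing to the stage assignment.

So I will extract each nymph separately, run the blanks as normal and identify the hosts. Ticks with no signal will go down as unidentified, and I will give rabbit and mouse shares out of the identified meals, with that total stated. Every accepted identification goes under "larval host."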